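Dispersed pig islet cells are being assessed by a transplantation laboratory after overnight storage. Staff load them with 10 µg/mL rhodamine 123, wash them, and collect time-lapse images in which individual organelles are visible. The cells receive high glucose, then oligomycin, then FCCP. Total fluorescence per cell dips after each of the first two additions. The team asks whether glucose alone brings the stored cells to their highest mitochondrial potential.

Measure the response in nuclear regions verified to be free of mitochondria, and follow mitochondrial brightness as a separate trace.

**1. Why is total fluorescence insufficient?**
It reflects dye leaving the cytosol only while quenching keeps the much larger mitochondrial contribution steady. Oligomycin can darken mitochondria, possibly by changing their structure, and so create a repeatable dip with no gain in potential. This is known in insulinoma cells, but primary pig cells need their own check.

**2. How is that check carried out?**
Use a spatial high-pass filter that preserves mitochondria and rejects diffuse glow, and take the mitochondrial trace from those images. Build a maximum projection over the entire filtered recording, then mark nuclear areas untouched by mitochondria. Read these areas from the original frames, remove background, and express them relative to baseline. Confirm that they brighten with FCCP.

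**3. What would each outcome mean?**
If nuclei darken further with oligomycin, the cytosol is losing dye, and glucose had left room for real hyperpolarization. If nuclei stay unchanged while mitochondria and whole cells darken, the dip offers no such evidence. Potential may already be near its ceiling, even with ATP synthesis under way before the drug. Calibrated, nonquenching TMRM can confirm either conclusion.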